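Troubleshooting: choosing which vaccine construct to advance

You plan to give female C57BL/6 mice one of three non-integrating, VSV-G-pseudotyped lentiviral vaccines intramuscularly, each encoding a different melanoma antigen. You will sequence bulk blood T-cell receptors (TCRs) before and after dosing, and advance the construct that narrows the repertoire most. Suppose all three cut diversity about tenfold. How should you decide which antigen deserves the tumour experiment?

A ranking by diversity loss could promote an antigen that did nothing. Empty vector also lowers blood TCR diversity about tenfold after a first dose, probably because T cells expand against the vector preparation, though handling or library preparation may contribute. Whatever the cause, each construct must be judged by what it adds to that background.

1. Include an empty-vector group matched for production, dose, route and schedule. This step matters most, because every later comparison depends on it.

2. Bleed all groups before dosing and about twelve days after each injection. Use equal RNA input and downsample libraries to equal depth.

3. From the clonotype frequencies p, calculate D = exp(−Σ p ln p), then compare each mouse's log10(D_after/D_before) between groups. Values near −1 everywhere do not mean the vaccines failed. Do not expect a boost to push diversity lower.

4. In each mouse, sum the frequencies of clonotypes above 1%. After priming, expect this share to be roughly four times larger with vaccine than with empty vector. Judge each construct's excess against the spread between animals.

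5. Compare β-chain V and J usage one segment at a time, seeking biases that recur only in vaccinated mice. Individual J segments can separate groups that diversity cannot. Do not rely on overall usage clustering or α-chain segments.

6. Where an epitope is known, you can link biases to it by sequencing cells sorted with peptide–MHC multimers. Expect only some bulk biases to reappear.

7. Use antigen-peptide ELISPOT as evidence that a response exists, but keep the control group. Weak vector responses in spleen can accompany a large diversity drop in blood, and the assays differ in what they count.

Base the shortlist on expanded clonotypes and β-chain biases beyond those in the empty-vector mice, and drop the ranking by diversity loss.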